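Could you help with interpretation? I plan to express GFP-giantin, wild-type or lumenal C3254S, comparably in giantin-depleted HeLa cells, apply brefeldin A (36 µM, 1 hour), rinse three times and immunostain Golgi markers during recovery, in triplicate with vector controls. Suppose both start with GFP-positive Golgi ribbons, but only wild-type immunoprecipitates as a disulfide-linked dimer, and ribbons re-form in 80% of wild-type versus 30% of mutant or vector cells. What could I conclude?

You could conclude that Cys3254 is needed for giantin to form its disulfide-linked dimer and to support efficient Golgi ribbon reassembly after brefeldin A washout. That is good support for a model in which the lumenal disulfide helps giantin rebuild the ribbon.

The rescue comparison carries the argument. Wild-type protein raises recovery from 30% to 80%, showing that the tagged construct works and that the defect in depleted cells is due to loss of giantin. The mutant, at comparable expression, does no better than vector, so it provides no detectable rescue at that time point. Provided the difference holds across your three replicates, it is a large effect. The 30% that recover with vector presumably reflect residual giantin or giantin-independent reassembly.

A substitution beside the C-terminal membrane anchor might make one wonder whether the mutant simply fails to reach the Golgi. But mistargeting would show up before treatment as GFP in the ER or cytosol, and both of your constructs start in Golgi ribbons. The mutant is therefore made, delivered and retained there. If it lags in dispersed membranes during washout, that is part of the recovery defect you are measuring. The intact starting ribbons also show that the mutant cells aren't merely returning to a previously fragmented state.

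Cysteine to serine is a conservative change, and this residue faces the lumen, where disulfides can form, so loss of the bond is the most economical explanation. Keep the wording specific to the disulfide-linked dimer, since giantin's long coiled coils could still associate noncovalently.

A fair statement would be: "Giantin C3254S localises to the Golgi but fails to form disulfide-linked dimers or rescue ribbon re-formation, supporting a role for disulfide-linked giantin in Golgi reassembly after brefeldin A."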